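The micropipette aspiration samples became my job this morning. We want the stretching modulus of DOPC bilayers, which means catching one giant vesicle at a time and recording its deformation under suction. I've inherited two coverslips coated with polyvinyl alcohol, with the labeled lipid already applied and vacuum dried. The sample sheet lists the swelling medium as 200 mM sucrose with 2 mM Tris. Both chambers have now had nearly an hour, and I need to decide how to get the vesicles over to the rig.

I should harvest by gentle tapping, as usual. Nothing on the sample sheet calls for a different procedure.

What would change my mind is physiological salt during growth. Around 150 mM NaCl leaves the membranes as closely packed, attached hemispheres, and a tap then releases clusters that would be useless for aspiration. In that case I'd start again with a light lipid deposit and lift the vesicles by careful pipetting just above the film.

The only large concentration in my medium is the sucrose, and sucrose contributes no ions. With just 2 mM Tris, this is a low-salt preparation, so I expect individual closed spheres that come away readily. I can use both coverslips as they are.

While the swelling finishes, I'll coat the receiving chamber with 3 mg/ml beta-casein for five minutes to protect the vesicles from the glass. Then I'll tap, collect through a cut tip, and have my normal look at the rig, choosing lone vesicles in the 10–100 µm range with no tubules or debris.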